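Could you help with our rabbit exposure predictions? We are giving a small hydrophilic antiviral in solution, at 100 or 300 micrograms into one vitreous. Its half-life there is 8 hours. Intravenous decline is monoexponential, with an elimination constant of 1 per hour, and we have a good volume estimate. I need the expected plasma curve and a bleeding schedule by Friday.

The standard model empties the vitreous straight into plasma, which overlooks any time spent on the way. That passage can be nearly as slow as vitreal loss, moving even a quickly eliminated drug's peak to 10–24 hours.

Keep the standard model as your early scenario, and run this beside it for vitreal (A), transit (B) and central (C) amounts:

dA/dt = −k1·A

dB/dt = k1·A − k2·B

dC/dt = k2·B − k5·C

Start with the whole dose in A, and divide C by your volume. Use k1 = 0.087 and k5 = 1 per hour. Setting k2 equal to k1 gives a peak near 1/k1 + 1/k5, or 12.5 hours. Also try tripling k2 and dividing it by three.

Experience differs between labs, and your antiviral could peak early, so verify by bleeding at 0.5, 1, 2, 4, 8, 12, 16, 20, 24, 36 and 48 hours.

If exposure is dose-proportional, fit one k2 across both doses, leaving the other constants untouched. Judge the models by curve shape, because their total areas are identical. If k2 far exceeds k1, direct transfer suffices.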